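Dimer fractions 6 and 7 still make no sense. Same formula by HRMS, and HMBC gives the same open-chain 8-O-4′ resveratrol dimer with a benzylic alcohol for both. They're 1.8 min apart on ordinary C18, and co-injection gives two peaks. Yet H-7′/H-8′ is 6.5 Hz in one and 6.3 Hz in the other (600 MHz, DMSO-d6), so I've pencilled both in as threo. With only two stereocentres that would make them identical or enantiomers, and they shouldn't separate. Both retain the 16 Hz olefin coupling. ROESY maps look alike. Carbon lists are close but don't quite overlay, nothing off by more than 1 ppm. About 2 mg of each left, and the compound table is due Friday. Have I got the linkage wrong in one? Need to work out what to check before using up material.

Your linkage is probably right, and you most likely have the threo and erythro pair. Separation on C18 with matching HMBC and slightly different carbon shifts is just what diastereomers give. The weak step is calling both threo: in DMSO, both isomers of these dimers give about 6 to 7 Hz and similar ROESY maps, probably because rotation about the C-7′/C-8′ bond averages them.

1. Recheck your existing data first. Locate C-7′ and C-8′ by HSQC and HMBC, with both carbon lists referenced alike. Provisionally assign threo to the fraction with both carbons downfield, typically by 0.5 to 1 ppm. A different attachment should change the aromatic pattern, especially by breaking the symmetry of a resorcinol ring. Look for the HMBC correlation from H-8′ across the ether in both.
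2. Those shift differences are small, so check by changing solvent, which consumes nothing. Dilute each sample at least twentyfold with water, load onto a small conditioned C18 cartridge, wash with water, elute with methanol and dry thoroughly. Keep them out of the light to protect the E olefin.
3. Run proton spectra in acetone-d6 under identical conditions, since your free phenols may barely dissolve in CDCl3. Read the coupling from the H-8′ doublet, because H-7′ can also couple to the OH. Expect threo to be larger by only about 1 Hz. If that is also the fraction with the downfield carbons, list it as threo and the other as erythro, stating the basis. Compare with published values only in the same solvent, as solvent shifts can reverse the assignment.
4. If the couplings don't separate or the criteria disagree, methylate the phenols on 0.3 mg of each with excess methyl iodide and potassium carbonate in acetone overnight. Confirm completion by LC-MS and measure in CDCl3, where erythro is typically near 3 to 5 Hz and threo near 7 to 9 Hz. That is plenty for a proton spectrum at 600 MHz.

The fallback is carbon-proton couplings or DP4+ calculations on your two carbon lists, though probably not by Friday. If it's still open then, list them as diastereomers A and B, relative configuration unassigned, with their retention times and couplings.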